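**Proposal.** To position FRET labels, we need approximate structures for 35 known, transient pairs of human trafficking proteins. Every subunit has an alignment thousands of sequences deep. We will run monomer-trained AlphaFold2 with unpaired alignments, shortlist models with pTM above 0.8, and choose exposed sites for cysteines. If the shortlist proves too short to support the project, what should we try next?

**Review.** Many would blame a shortage of homologues, but these alignments make that an unlikely culprit.

I would look instead at the fact that one program both generates the candidates and judges them. A poor yield may then reflect the judging, because a program can produce a workable answer without being sure of it. Consulting another of its own estimates may largely repeat the verdict.

Poses good enough for placing dyes could thus be sitting among the rejects, and the team would drop those pairs needlessly. Moving from pTM to interface pLDDT is unlikely to help much, as that score is at its best with high-accuracy models. Interface energy can be better than either at telling near-native from wrong, probably because it registers how slight the contact in wrong models often is.

The fallback should be to rescore the existing models. Use Rosetta FastRelax with unramped constraints tying backbone and side chains to their starting positions, then obtain REF15 cross-interface energies with InterfaceAnalyzer. The benefit has not been consistent across labs, so verify it on comparable crystal structures, and then reinstate models scoring around −16 or lower.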